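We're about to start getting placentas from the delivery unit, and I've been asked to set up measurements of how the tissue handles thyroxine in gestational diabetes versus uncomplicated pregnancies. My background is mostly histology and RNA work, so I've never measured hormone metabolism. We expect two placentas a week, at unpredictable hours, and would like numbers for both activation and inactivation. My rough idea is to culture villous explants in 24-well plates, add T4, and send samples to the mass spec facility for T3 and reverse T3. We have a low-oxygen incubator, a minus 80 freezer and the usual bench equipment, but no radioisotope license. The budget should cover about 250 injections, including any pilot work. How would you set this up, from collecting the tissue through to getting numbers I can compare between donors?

I'd make frozen tissue homogenates your main assay, since they suit unpredictable deliveries and can be run in batches. Placental DIO3 dominates, so expect clear inactivation and little or no T3.

Within 30 to 60 minutes of delivery, sample villous tissue from four sites, avoiding decidua and infarcts. Rinse in cold PBS, snap-freeze and store at minus 80, keeping matched pieces for RNA and histology. Record gestational age, labor, fetal sex, BMI and diabetes treatment.

Pool each donor's sites and homogenize in phosphate buffer, pH 7, with 1 mM EDTA and 10 to 20 mM DTT. At 37°C, start with 100 nM T4 for 30 to 60 minutes for reverse T3. For activation, try 5 nM carbon-13-labeled T4 for two hours, with 1 µM unlabeled T3 to protect the product from DIO3. Stop with cold acetonitrile containing distinguishable internal standards, subtract heat-inactivated blanks, and report product per mg protein per minute.

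Spend 40 injections establishing detection and linearity with time and protein, 150 on twelve donors per group (duplicates and a blank for both reactions), and 60 on standards and a pooled control in every run.

If activation is undetectable, report the limit or send tissue to a radioassay lab. Add explants, at 8% oxygen for 24 hours, only if uptake and release matter to your question.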